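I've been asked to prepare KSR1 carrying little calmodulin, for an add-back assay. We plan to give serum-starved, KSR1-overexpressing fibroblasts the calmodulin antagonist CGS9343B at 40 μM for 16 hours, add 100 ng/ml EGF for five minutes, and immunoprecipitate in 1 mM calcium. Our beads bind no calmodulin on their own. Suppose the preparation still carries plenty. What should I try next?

Sticky beads would be the usual suspect, but ours don't pick up calmodulin.

What bothers me is that I'm stacking an inhibitor and a stimulus while crediting only the inhibitor with any effect on binding. A signal can work by taking a complex apart. Inhibit that step, and the partners stay together when they would otherwise have separated.

In these fibroblasts, EGF is what removes calmodulin from KSR1, essentially completely from one through at least ten minutes. CGS9343B leaves resting binding alone and prevents that release. So the drug meant to clean my preparation would be keeping calmodulin in it, and I could waste weeks raising the dose.

The next thing to try is leaving the antagonist out. I'll harvest at 0, 1, 5 and 10 minutes of EGF alone and choose a time when release is complete. Then I'll compare vehicle and drug, each with and without EGF, in three independent experiments, dividing calmodulin by precipitated KSR1. Calcium stays in for this comparison, since chelation would empty every lane, and the difference survives hours of immunoprecipitation. The preparation I want should come from vehicle plus EGF.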